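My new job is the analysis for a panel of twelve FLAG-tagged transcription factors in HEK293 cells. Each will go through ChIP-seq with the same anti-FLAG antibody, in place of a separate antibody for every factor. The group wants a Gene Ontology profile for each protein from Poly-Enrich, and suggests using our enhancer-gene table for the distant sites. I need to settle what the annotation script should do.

The usual script keeps distal peaks with links and discards the rest, which sacrifices sensitivity. Tagged or not, these are transcription factors in a human cell line, so the table will significantly outdo nearest-gene assignment only if I give the leftovers to their nearest genes. I won't count those genes as proven targets.

I could also widen enhancers to 1 kb, but on top of that fallback it backfires far more often than it pays.

I'll leave the boundaries alone, apply supported links first, and assign everything else by nearest start site.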